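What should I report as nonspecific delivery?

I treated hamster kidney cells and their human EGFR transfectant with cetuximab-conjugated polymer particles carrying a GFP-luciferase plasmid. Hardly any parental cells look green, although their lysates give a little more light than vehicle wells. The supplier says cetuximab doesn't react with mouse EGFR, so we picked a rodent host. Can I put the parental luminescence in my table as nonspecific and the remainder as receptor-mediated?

You need another control first, because a statement about mice doesn't cover hamsters. Your parental cells may have their own EGFR that cetuximab recognizes. A contribution around 1% of the transfectant's signal is easy to miss when counting green cells, yet could account for most of your "nonspecific" column.

Give each line vehicle, particles, and particles plus free cetuximab. Add the antibody an hour ahead and keep it there. Try 80 µg/mL, checking that more gives no further inhibition. Normalize the luminescence and subtract each line's vehicle value, calling the unblocked result U and the blocked result B.

For the transfectant, enter B as background and U − B as receptor-mediated delivery. Then do the same calculation for the parent. A repeatable drop points to hamster EGFR. If there is no drop and both lines have similar nonspecific uptake, your original plan is reasonable.

Check that an isotype antibody doesn't inhibit, that irrelevant-antibody particles read near B, and whether cetuximab stains the parent. The hamster explanation rests on one lineage and a different delivery agent, so proving it takes a knockdown or knockout.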